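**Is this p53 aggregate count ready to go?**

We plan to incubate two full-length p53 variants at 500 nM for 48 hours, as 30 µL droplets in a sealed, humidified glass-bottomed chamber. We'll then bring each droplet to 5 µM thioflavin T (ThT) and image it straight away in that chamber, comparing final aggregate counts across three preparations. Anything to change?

**Best answer**

Most people would worry about losing sticky aggregates during transfer, but you image yours where they grow.

A subtler question is that every sample gets an excess of a label that binds the material being counted. Such labels can alter a process, provided that they are there while it happens. During assembly of dilute p53, 10 µM ThT lowers the count, probably by binding growing species. That is why live experiments use the least detectable amount, starting at 1 µM.

Your dye, however, arrives after the 48 hours are over. The aggregates will have formed without it, and immediate imaging leaves little opportunity for it to influence further growth. This is ordinary endpoint staining, for which 5 µM is a usual concentration. Stain both variants as planned and compare the counts.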